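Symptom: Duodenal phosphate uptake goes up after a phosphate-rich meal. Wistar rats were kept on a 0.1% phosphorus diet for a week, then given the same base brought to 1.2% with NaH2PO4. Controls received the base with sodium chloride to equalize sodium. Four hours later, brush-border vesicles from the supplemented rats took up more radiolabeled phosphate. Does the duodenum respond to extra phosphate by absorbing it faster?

Do not credit phosphate yet. NaH2PO4 also acidifies food, which sodium chloride does not mimic. Remake the supplement with 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram. Measure every diet, including the base, in identical water slurries, adjust to pH 7.2, and balance sodium and potassium. The rise may disappear, although evidence is limited, labs disagree and acidity is an unproven cause. Check by feeding the base, acidic and blended diets side by side. A rise with both supplements supports phosphate, while a rise with only the acidic one implicates the formulation.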